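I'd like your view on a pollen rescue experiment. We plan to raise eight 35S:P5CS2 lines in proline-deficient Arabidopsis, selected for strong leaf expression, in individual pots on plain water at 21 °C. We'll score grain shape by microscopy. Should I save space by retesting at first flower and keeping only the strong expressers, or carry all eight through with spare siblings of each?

Culling assumes that failure is confined to a few bad individuals. When a loss of activity accompanies a developmental stage that every candidate must pass through, a screen at that stage can remove them all.

Flowering can be such a stage for 35S-driven P5CS. Expression and proline may drop to roughly mutant levels, apparently through silencing, so your first option could empty the tray. The second preserves your material, although on plain water it could give a misleading "no rescue".

Keep all eight, and use the siblings for a salt treatment. Watering with 100 mM NaCl twice a week, from first flowering until you finish, can restore floral proline with no evident worsening of the pollen. This is one group's finding and has no established explanation, so verify it line by line.

Grow wild type and untransformed mutant under both regimes too. Score flowers that formed during treatment, easing the dose if wild-type grains become abnormal. Then choose your lines from at least three inflorescence samples per group, keeping those whose proline under salt clearly beats the salted mutant's and nears that of unstressed wild type.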